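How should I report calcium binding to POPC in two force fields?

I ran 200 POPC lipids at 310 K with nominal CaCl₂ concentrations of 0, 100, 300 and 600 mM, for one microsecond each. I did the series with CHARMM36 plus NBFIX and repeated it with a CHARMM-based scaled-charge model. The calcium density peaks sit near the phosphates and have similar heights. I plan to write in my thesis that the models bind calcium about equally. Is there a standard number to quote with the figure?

Best answer: Quote directly bound ions per lipid, and calculate it before writing that sentence. A peak near the phosphates includes both ions touching lipid and ions that keep their whole water shell. NBFIX adds repulsion at precisely the distance that separates those states. On POPC, expect it to give far fewer contacts, lasting roughly a tenth as long at the upper end, even when the peaks match.

Start with a selection of all phosphate and ester carbonyl oxygens. Compute their radial distribution function with calcium in each force field and use its first minimum, near 0.325 nm, as your cutoff. Verify that slightly different values give nearly the same answer.

Now comes the essential part. For each frame, find each calcium's shortest periodic distance to that selection and count the ions below the cutoff. Do not count ion–oxygen pairs, because one ion often has several partners. Average over time and divide by 200.

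Plot each run's result against its actual bulk concentration, c = 55.5 M × N(Ca)/N(water), evaluated in the slab farthest from the bilayer. Your nominal concentrations will not do, since the models deplete the solution differently. Add an experimental isotherm if you have one. Scaled charges tend to fall a little below it, and NBFIX well below.

For independent support, compute S = ⟨3cos²θ − 1⟩/2 for the headgroup α and β C–H bonds, where θ is their angle to the bilayer normal. Subtract the values from your 0 mM runs and compare with NMR at equal bulk concentration. Too small a response indicates too little bound charge. Check for repeated binding and release as well, because a plateau alone does not establish convergence.

Keep your figure to show overall accumulation. If you move on to POPS mixtures, add the serine carboxylate oxygens and compare afresh, as NBFIX need not be the weaker binder there.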